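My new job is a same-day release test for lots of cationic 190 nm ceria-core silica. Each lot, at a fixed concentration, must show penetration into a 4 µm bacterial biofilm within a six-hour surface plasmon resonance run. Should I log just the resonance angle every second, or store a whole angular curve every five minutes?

Logging one quantity assumes that only the product changes it. If the test material shifts it the other way, I get the balance of two processes, and faster sampling won't separate them.

Particles reaching the gold raise the angle, yet it can sink for roughly eight hours regardless, probably because the biofilm's base loosens. My whole test fits inside that period, so good lots could fail.

I'll store the curves. They preserve the reflectivity at the dip minimum, which reveals penetration earlier than the angle does. They may also show a waveguide feature, but that can be too faint and short-lived for a release criterion. I'll fit each unrescaled dip, take the change in minimum reflectivity since injection, and subtract a particle-free control. A lot will pass on a sustained rise comparable to that of a reference lot whose penetration has been confirmed by confocal imaging.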